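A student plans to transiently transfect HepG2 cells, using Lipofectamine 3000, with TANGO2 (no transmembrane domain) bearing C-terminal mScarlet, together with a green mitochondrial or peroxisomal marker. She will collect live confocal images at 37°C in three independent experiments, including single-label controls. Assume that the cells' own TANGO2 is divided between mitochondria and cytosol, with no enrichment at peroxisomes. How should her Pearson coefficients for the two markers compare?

Consider what a newly made TANGO2-mScarlet molecule encounters. It is translated in the cytosol, folds and, having no transmembrane anchor, either stays soluble or associates with mitochondria. Over the day or so before imaging, it has ample time to find that balance while the cell recovers from the lipid complexes. A brief trip to the microscope may cool the cell, but once settled at 37°C in buffered medium, it should be close to its usual state.

The main concern is that a cell receiving many plasmids makes far more TANGO2 than normal. If mitochondrial sites fill up, later molecules remain in the cytosol, reducing contrast and lowering the mitochondrial coefficient. That is plausible in the brightest cells, but it gives the protein no reason to enter peroxisomes. Erasing the difference would require mitochondrial enrichment to be swamped in most cells, and reversing it would require a new affinity for peroxisomes. Neither is likely across the range of expression that transient transfection provides, and an ordinary mScarlet tag supplies no peroxisomal targeting signal.

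During imaging, the molecule also shares the cytoplasm with peroxisomes, some of which lie too close to mitochondria to be resolved. This creates incidental overlap, especially if empty background and nuclei are included in the calculation. However, Pearson's coefficient measures whether intensities rise and fall together, and most bright mitochondrial pixels will have no matching peroxisomal spot. Within a cytoplasmic mask, the effect should be small.

You should therefore expect a clearly higher coefficient with the mitochondrial marker. It should be positive but short of 1, since the cytosolic pool does not follow the mitochondrial pattern, while the peroxisomal value should be near zero or weakly positive. Moderately expressing cells should show the difference best.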